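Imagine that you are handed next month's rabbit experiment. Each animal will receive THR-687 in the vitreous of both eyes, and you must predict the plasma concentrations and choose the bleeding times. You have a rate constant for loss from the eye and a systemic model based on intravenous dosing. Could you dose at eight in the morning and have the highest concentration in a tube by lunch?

Connect the eye straight to the blood, and your computer will say yes, at about ten o'clock. But this drug's broad peak in rabbits comes between that evening and the next morning. You will detect drug before lunch, and it will still be climbing.

So draw one more box, a transit compartment. The vitreous empties as dA/dt = −k1·A, starting with both eyes' doses added together. Our new box starts empty, follows dB/dt = k1·A − k2·B, and delivers k2·B to the central compartment. You already have k1 and the systemic rates, so plasma data need only supply k2. That describes the curve far better, though its peak stays a little early.

Different labs and drugs give different timings, which is why you simulate both versions and pilot one dose. Bleed frequently from the first hour through three vitreal half-lives, and occasionally out to six. Go earlier if your first tube is highest. If the direct curve matches the rise, peak and tail, keep it. When the peak comes clearly later, fit k2, inspect the shape again and staff the night shift.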